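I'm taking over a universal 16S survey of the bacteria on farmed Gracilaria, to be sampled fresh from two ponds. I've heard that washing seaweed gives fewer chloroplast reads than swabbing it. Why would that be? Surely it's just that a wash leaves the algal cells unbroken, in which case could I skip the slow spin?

Washing does lower the chloroplast share in frozen Palmaria stenogona and Saccharina japonica, and swabs do injure cells. Unbroken cells are my best guess at the reason, but the slow spin might be what removes the host material, so it stays. Fresh Gracilaria may also behave differently.

I'll shake three pieces in phosphate-buffered saline with 1% BFR Peroxyvir (two hours, 25 °C, 180 rpm), clear at 300 × g for 15 minutes and pellet at 10,000 × g for 10 minutes at 4 °C. Using one extraction kit, I'll sequence these beside three swabs, and switch if chloroplasts decline with enough bacterial reads remaining.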